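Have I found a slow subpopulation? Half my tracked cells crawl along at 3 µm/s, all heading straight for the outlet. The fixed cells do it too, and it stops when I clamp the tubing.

No, this is almost certainly flow. Fixed cells cannot swim, everything heads for the outlet, and clamping stops it. Your slow group is most likely non-swimming or weakly swimming cells being carried along at 3 µm/s.

The usual cause is a height difference between the inlet and outlet liquid levels, since even millimetres can drive flow. Level them and see whether the drift stops or reverses. If it persists, look for residual pump pressure, a leak or evaporation at an open outlet. The simplest fix is to close both ends, wait a minute or two and record, keeping sessions short so that oxygen does not run out.

If you need flow during the experiment, add 1 µm beads or fixed cells and subtract their local velocity vector from each track. Use tracers at the same depth, because flow slows near walls. This may also rescue your existing movies, and the fast cells need the same correction.

To see whether any real slow swimmers remain, record live and fixed cells with the flow stopped and compare mean squared displacements. It grows linearly with time for diffusing cells and roughly quadratically over short times for swimmers. Brownian jiggling alone can look like several µm/s between frames, so avoid a raw speed cutoff. If half prove non-motile, try a fresh exponential culture and gentler pipetting.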